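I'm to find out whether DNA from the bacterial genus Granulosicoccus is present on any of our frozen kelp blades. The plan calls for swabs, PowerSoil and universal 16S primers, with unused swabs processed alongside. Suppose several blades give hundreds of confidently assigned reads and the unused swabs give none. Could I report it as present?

Kit contamination comes to mind first, but it should show in the unused swabs too. I also notice that I'd be abrading a host whose own genes amplify with my primers. Swabbing probably releases chloroplasts from damaged kelp cells, and their reads displace bacterial ones. For a full census, I'd favour a detergent–enzyme wash, a slow spin to clear it, and a bead-free extraction of the bacterial pellet.

To mislead me, though, that displacement needs a claim resting on absence or abundance. Mine rests on a positive detection. Chloroplast reads may well be plentiful, but they cannot turn into confident matches to this unrelated genus. I could report its DNA as present, and I'll keep the swabs and the kit.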